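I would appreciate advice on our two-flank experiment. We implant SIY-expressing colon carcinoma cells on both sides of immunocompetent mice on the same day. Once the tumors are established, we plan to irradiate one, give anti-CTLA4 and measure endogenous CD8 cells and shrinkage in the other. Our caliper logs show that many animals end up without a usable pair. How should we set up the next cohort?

Inject each mouse intraperitoneally with 200 µg of depleting anti-CD8 when implanting, and never redose. This can secure growth in every animal, whereas heavier inocula remain vulnerable to CD8 rejection. Treat at approximately three weeks, after confirming blood recovery, expecting dense CD8 infiltrates expressing exhaustion markers.

Crucially, give undepleted mice the same combination and compare responses and tumor-specific CD103 staining. Briefly silencing the implantation response can forfeit cures by radiation plus anti-CTLA4, although this later start after anti-CD8 remains unexamined. The evidence covers one model, so pilot paired implants against isotype controls.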